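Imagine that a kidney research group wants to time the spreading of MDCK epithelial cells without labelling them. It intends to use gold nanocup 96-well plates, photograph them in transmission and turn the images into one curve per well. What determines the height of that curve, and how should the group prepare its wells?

The gold senses only a thin layer above itself. As a rough model, a well reads R = B + fq, where B is the background, f is the covered fraction and q is the response of a covered patch. Subtracting a blank with the same surface leaves fq.

Early on, f ≈ Npa/A, for N cells seeded, an attached fraction p, a footprint a and a floor area A. Light seeding lowers N, and poor attachment lowers p, so a bare, lightly seeded well can lose twice over.

For Caco-2 cells, polyethyleneimine (PEI) improves attachment and signal over bare gold, poly-L-lysine and collagen IV, probably by putting more cell material within sensing range. Seeding 10,000 gives sparse signals, while 20,000 give stable ones. The benefit is unproven for MDCK, and results differ between labs even with Caco-2.

Begin with 50 µL of 100 µg/mL PEI for two hours at 37°C, wash away the toxic free polymer with two changes of sterile water, and seed 20,000 cells. Run bare gold alongside for 48 hours, and continue with PEI if corrected signal and coverage are higher with good viability.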